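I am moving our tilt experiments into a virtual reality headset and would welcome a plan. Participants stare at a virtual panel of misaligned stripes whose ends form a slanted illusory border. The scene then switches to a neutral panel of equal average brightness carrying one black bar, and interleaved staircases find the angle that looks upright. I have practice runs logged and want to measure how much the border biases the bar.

Change the second panel before collecting more. Swapping stripes for a neutral surface alters the context, which can conceal transfer regardless of average brightness. Staircases would just estimate that diminished shift precisely.

Render the main test panel from the adapting texture, preserving its aperture, field luminance, and stripe direction, width, spacing and luminance. Join the stripes so that the border disappears, slide them half a spacing from the adapting positions, and overlay the bar.

Add a variant without crossings. If the headset resolves a 0.1° bar, leave a corridor of about 0.5° and scatter the stripe ends by up to 0.3°. For mismatches, use your neutral panel and one with short, jittered, perpendicular stripes, equating mean luminance throughout and total stripe length between the short-stripe panels.

Run separate staircases for every panel, adapted and unadapted, in counterbalanced blocks. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) against angle x. Compare adapted-minus-unadapted b across panels within participants, and watch for a lower a, which signals harder judgments. The effect rests on small samples, so pilot its size in your headset.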